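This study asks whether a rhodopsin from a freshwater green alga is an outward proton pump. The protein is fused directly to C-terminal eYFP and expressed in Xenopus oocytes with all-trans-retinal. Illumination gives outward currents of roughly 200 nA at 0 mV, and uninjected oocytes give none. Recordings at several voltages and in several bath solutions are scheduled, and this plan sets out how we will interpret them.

We will use the existing fusion throughout. A direct C-terminal tag can abolish photocurrent, so a silent fusion would need retesting both untagged and with a targeting leader and an intervening Kir2.1 trafficking signal. Ours already gives clear currents and needs no redesign.

Photocurrent will be calculated as steady current in the light minus the preceding dark current, at potentials from −120 to +30 mV. To allow for differences in expression, each oocyte's values will be divided by its own response at 0 mV in standard solution. A known pump will be recorded alongside.

We will compare responses within oocytes after exchanging sodium for N-methyl-D-glucamine and chloride for aspartate, and across external pH values of about 5.6 to 8.8.

The protein will be classified as an outward proton pump if current persists through both exchanges, remains outward, and declines with negative voltage and external acidity. Reversal would suggest a channel. In that event we will check the clone, particularly the conserved helix III arginine, before assigning a function.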